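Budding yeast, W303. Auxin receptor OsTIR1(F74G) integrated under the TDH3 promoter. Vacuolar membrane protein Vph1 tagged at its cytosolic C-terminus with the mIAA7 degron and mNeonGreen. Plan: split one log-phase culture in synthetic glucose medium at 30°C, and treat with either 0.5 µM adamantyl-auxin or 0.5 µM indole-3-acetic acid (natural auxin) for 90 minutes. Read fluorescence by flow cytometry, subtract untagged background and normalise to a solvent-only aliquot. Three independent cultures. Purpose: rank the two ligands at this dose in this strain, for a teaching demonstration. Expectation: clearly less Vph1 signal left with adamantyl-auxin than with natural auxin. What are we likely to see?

Let's start with the receptor. F74G opens a cavity in the auxin pocket that a bulky substituent fills, so adamantyl-auxin binds very well and natural auxin binds poorly. At 0.5 µM, the adamantyl compound should be at or near saturation, whereas natural auxin is typically used at hundreds of micromolar even with the wild-type receptor.

Could uptake close that gap? Synthetic medium is acidic, so natural auxin will accumulate in cells as a trapped weak acid. But the adamantyl compound has the same acid group and should be trapped too. Besides, uptake is a fair part of ranking ligands at one dose in one strain.

Then there's the target. The degron faces the cytosol, so the ligase can reach it, though extracting a membrane protein may be slow. I do wonder about ubiquitinated Vph1 being taken into the vacuole, where mNeonGreen could survive and still be counted. That might leave a fluorescent remainder, but the tag is directly exposed to Cdc48 and the proteasome, and any that reaches the acidic lumen should be partly dimmed. I'd expect that to limit the depth of the drop, and it wouldn't reverse the order.

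Might either treatment distort the reading? Submicromolar indole should add negligible green fluorescence. Losing Vph1 could slow growth, but Vph1 is dispensable in acidic glucose medium, and ninety minutes is only about one doubling. It is also abundant enough to stand well above untagged background. Any basal degradation is shared by aliquots of the same culture, so the solvent normalisation takes care of that.

So we're likely to see clearly less signal with adamantyl-auxin, though not necessarily a fall to background, while natural auxin stays close to the solvent control. Three cultures should be enough to show that, and I'd run it as planned.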